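A large ring of bacterial DNA sits in the well of a pulsed-field gel until an enzyme snips it open. Freed, it may travel just as far as a linear plasmid from the same cell, and the microbiologist counts one plasmid where there are two. A band reveals how far its contents moved, but it takes a sequence-specific probe to say what they are.

Gene editors rely on bands too.

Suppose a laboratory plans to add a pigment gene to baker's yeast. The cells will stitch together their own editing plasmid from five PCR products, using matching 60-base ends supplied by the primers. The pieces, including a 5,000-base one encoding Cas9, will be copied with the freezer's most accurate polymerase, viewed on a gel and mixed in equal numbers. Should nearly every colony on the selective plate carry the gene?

The Cas9 band may also have two occupants: the complete piece and one missing a matching end, only 1% shorter. Yeast can close the plasmid without that piece and grow unedited, so a crowded plate could be mostly failures.

The evidence is modest and the mechanism unknown, but incomplete ends on long products seem able to hinder assembly more than copying errors. The counterpart of the microbiologist's probe is a second PCR on each purified, diluted piece, using 20-base primers matching its very tips. If an assembled plasmid amplifies, a blank stays clean and the piece fails, remake it with another polymerase, such as the nominally less accurate PrimeSTAR GXL. Retest before transforming, and still expect a fifth to a half of colonies to be unedited.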